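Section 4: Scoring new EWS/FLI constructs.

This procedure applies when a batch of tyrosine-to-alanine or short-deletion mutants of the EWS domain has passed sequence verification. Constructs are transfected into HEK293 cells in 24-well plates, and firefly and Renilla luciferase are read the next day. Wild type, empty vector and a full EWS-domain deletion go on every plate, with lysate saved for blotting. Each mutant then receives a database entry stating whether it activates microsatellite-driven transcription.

1. Assay every mutant on both the isolated NR0B1 repeat and its roughly 1.6 kb native promoter, because a mutant nearly silent on the first can match wild type on the second.
2. Score the reporters separately at comparable protein levels, because averaging conceals disagreement.
3. Enter "inactive in these assays" only when both readings fall within the deletion control's range. One positive means "context-dependent".
4. Check each class by knockdown and rescue in sarcoma cells, because full native-reporter activity can accompany partial endogenous function. Evidence for this pattern is still limited to one mutant.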